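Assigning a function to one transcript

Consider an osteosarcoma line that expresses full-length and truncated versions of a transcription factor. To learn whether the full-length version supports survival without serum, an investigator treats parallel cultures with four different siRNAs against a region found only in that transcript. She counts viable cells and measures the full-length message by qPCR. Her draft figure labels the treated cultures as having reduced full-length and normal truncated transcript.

The truncated transcript is labeled normal, yet nobody measured it. Isoforms lacking the target sequence often change reproducibly, rising with some siRNAs and falling with others, though usually less than the target does. She should expect an altered ratio and assay both transcripts for each siRNA in three independent transfections. Using 2^(−ΔΔCt) against a non-targeting control, she should report the full-length level T, the truncated level S, and T/S. A survival defect points more convincingly to the full-length form if it persists whichever way S moves.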